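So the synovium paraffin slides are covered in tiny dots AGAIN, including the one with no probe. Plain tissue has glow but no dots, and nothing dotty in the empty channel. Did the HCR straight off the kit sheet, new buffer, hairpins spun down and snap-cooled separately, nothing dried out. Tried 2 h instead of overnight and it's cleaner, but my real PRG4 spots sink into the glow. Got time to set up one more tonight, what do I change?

Go back to overnight, but cut the hairpins tenfold, from 60 to 6 nM each. My best bet is that excess hairpins are sticking to the tissue or polymerizing on their own, since the dots need amplification reagents but no probe. Diluting should curb that, while overnight gives real spots time to brighten. Use 1 µL of each 3 µM stock in 500 µL total, snap-cooling a little extra.

For tonight, I'd also block and wash harder:

- Pre-amplify for an hour with 100 µg/mL sheared salmon sperm DNA, heat-denatured and chilled, and keep it in during amplification. If you have none, still do the full hour.
- Spin the snap-cooled hairpins at full speed for five minutes and pipette from the top, since a quick spin won't clear aggregates. Mix them just before use.
- Tomorrow, wash four times for 15 minutes in a jar of 5x SSCT with gentle rocking.

Include a no-probe section treated identically, and judge success by PRG4 in the lining against that control. The best concentration for synovium may differ, so add a pair at 20 nM if you can. If you have another spare, give it just one hairpin. Similar dots there suggest sticking or aggregates, while dots that need both suggest unwanted polymerization.

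If it's still dotty, request a fresh hairpin lot or a different amplifier with matching probes, ideally in 647, where synovial collagen glows less. That may also make a short amplification of around four hours at 60 nM usable.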